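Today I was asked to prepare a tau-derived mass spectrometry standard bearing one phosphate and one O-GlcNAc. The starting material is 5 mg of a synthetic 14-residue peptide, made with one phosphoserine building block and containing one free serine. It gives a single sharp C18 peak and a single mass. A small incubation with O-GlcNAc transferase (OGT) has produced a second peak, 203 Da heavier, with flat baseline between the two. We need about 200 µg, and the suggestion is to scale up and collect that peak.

The phosphate was installed during synthesis, so every molecule carries it at the same position. That matters because I would hesitate to purify a glycosylated product from kinase-treated, full-length tau. There, C8 stops giving useful sugar enrichment, probably because a crowd of phosphoforms covers the small shift in retention. With that material I would glycosylate, enrich and recycle before adding any kinase.

Here I have just one phosphoform, and its glycosylated product already separates to baseline. Nothing is hiding the product, and I have no reason to order an unphosphorylated peptide or rearrange the work. I will scale up as suggested.

1. I will estimate conversion from the existing trace as product area divided by the sum of product and starting peptide areas. That tells me how much peptide to commit, with an allowance for handling losses.
2. I will increase the reaction volume while holding the peptide, OGT and UDP-GlcNAc concentrations, buffer, temperature and time at their pilot values.
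3. I will remove the enzyme by heating and centrifugation, then acidify the supernatant with TFA.
4. I will use the same C18 gradient, splitting the sample over several injections if a larger load starts to merge the peaks.
5. I will collect the new peak and pool fractions that show the 203 Da gain. If I am short of material, I can dry and desalt the unreacted peptide and give it another OGT incubation.
6. I will lyophilize the pool, reinject a little to check purity, and quantify it by amino acid analysis. Since this is a standard, I will also confirm the modification sites by electron-transfer dissociation.

The finished material should give one peak at the starting phosphopeptide's mass plus 203 Da. I can set up the larger reaction this afternoon.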